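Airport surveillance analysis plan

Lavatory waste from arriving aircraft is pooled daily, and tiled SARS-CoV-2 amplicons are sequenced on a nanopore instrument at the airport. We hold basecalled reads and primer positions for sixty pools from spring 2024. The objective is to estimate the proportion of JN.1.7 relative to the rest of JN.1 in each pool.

Lineage totals will be derived from fitted haplotypes. Travelers shed genomes that have diverged from their lineage roots and may carry a neighboring lineage's mutations. Fitting one barcode each can consequently move abundance across our boundary on any instrument, even with ample coverage and stable bootstraps.

Bases below Phred 20 will be masked. WEPP will receive the reads, primers, reference and complete global mutation-annotated tree for the period, including ancestral nodes. It will select candidate genomes through read placement, fit their proportions, and iteratively prune and extend that set. We will not assume that the Illumina allele cutoff of 0.5% suits nanopore errors.

Final proportions will be summed into JN.1.7 and remaining JN.1, each including aliased descendants. Groups sharing indistinguishable haplotypes will be reported together.

An advantage on real nanopore samples has not been established. We will therefore simulate known mixtures of real spring genomes with our read lengths and error profile, analyze them with both WEPP and Freyja, and report the split only if it is reliably recovered.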